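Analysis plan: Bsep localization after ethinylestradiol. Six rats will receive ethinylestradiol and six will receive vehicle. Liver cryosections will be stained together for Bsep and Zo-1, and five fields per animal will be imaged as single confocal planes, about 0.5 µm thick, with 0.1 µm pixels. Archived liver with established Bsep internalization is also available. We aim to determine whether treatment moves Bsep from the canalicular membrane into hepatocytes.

The primary outcome will be M/(N + F), which declines with retrieval. M is Bsep summed in 0.5 µm windows centered on both Zo-1 peaks. N is the sum in the 0.5 µm immediately beyond each, and F is the sum in two deeper cytoplasmic windows of 1 µm each.

The canalicular center will be excluded. Its brightness probably depends on whether the plane happens to cut lumen or microvilli, which would explain why center ratios and inside/total fractions separate groups less well.

Software will extract 8 × 0.3 µm profiles perpendicular to straight, unbranched canaliculi. Eligibility will depend solely on Zo-1: peaks must be 0.8–2.5 µm apart and within 15% in height, with level tails and a minimum below 20% of the lower peak. We will keep the best 25 per field, weighting symmetry and valley depth equally.

A rank-sum test will compare per-rat means, with whole-profile variance reported alongside. Because validation of this outcome is limited, we will check mean Zo-1 symmetry, agreement among vehicle rats, and a reduced ratio in the archived liver.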